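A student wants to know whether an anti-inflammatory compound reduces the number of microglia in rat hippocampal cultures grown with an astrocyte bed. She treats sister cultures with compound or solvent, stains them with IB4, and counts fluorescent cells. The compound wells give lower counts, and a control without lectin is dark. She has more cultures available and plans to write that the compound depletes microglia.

**Question 1. What else could explain her lower counts?**

The microglia may still be there in a ramified form. IB4 can stain round, activated cells strongly while leaving branched cells almost indistinguishable from astrocytes. A compound that encourages branching would then seem to remove cells. If half the microglia in a well were ramified, she could overlook up to half. Relaxing the threshold would pick up background, and her dark control says nothing about cells that failed to stand out.

**Question 2. How should she measure depletion?**

She needs a marker that covers both forms, such as Iba1 or CD11b. She should fix with 4% paraformaldehyde for 25 minutes, permeabilize in 0.1% Triton X-100, and block for two hours with 2% donkey serum. Processing sister cultures together, she applies rabbit anti-Iba1 overnight at 4°C, titrating from 1:800 until untreated cells show thin branches. A one-hour Cy3 secondary, a nuclear dye, and FITC-IB4 in calcium-containing buffer follow.

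She then images at least ten random fields per culture, keeping settings constant and ignoring lectin when selecting them. Every nucleus in an Iba1-positive body enters the total. Only a fall in that total per unit area supports depletion.

**Question 3. What can the lectin still tell her, and what should she verify?**

It gives the round fraction, which is round, IB4-bright, Iba1-positive cells divided by all Iba1-positive cells. She should judge brightness against adjacent astrocytes and fix her size and intensity cutoffs using coded, manually scored images. Claiming reduced activation also calls for a marker such as MHC II.

Because the evidence for missed cells is qualitative and cortical, she should score untreated hippocampal fields by lectin alone, reveal Iba1, and calculate detection separately for round and ramified cells.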